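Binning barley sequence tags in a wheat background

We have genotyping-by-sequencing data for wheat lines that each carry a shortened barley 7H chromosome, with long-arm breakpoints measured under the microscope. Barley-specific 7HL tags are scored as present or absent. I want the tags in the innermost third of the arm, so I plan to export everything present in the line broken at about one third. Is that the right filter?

Your breakpoints come from microscopy alone, which can miss a reattached distal fragment. Wheat 4AL-13 carries one, and your filter would label tags on any such fragment proximal.

Use the whole matrix. Reorder lines so their retained tag sets nest as closely as possible, treating measured lengths as provisional. Export only tags present in your boundary line and all less deleted lines, using at least two, including the next break outward. Recheck isolated absences for low coverage. Bin groups of tags sharing an exception separately, and locate them using the other lines.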